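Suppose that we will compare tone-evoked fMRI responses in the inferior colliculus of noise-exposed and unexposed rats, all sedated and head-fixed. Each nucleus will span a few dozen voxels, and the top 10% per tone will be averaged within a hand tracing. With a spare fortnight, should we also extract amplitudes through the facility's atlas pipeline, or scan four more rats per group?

Movement, the first concern in most animal imaging, is largely dealt with by the head fixation. Less obvious is that every replicate is measured under one convention. Further replicates then shrink the interval while leaving the convention's influence unmeasured. Thus a lineage dated from DNA can have a narrow resampling interval, yet shift well beyond it when the sequences are reprocessed.

Here, extra rats would sharpen an estimate that might hold only for hand tracings, and we could wrongly announce a secure effect of noise. In human tinnitus, a collicular increase found with hand outlines and the top 10% can disappear on reanalysis with a template and a fixed voxel set. The outline seems the larger influence and can alter patients' values more than controls'. This is unexplained and rests on little evidence, so in rats it is a possibility to test.

Choose the atlas, but change one thing at a time. Declare the primary analysis and trace blind to exposure. Apply per-tone selection within both masks, then a single selection from an all-tones F-test within both. Keep the animals and statistical model constant, and compare each rat's hand-minus-atlas amplitude between groups. Report an exposure effect firmly only if both outlines give the same direction and a similar magnitude.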